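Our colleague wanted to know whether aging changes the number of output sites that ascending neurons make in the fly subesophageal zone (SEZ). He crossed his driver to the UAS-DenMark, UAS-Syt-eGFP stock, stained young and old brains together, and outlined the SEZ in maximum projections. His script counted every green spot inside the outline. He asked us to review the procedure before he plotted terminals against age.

Most people would compare those totals directly, trusting identical staining to cancel any background. However, this reporter can give aberrant green staining in the SEZ, apparently without Gal4. The totals may include spots unrelated to his neurons, and nothing guarantees that their number stays constant with age. Extra brains would all carry the same reporter.

Above all, he needs progeny from the same stock crossed to flies without Gal4, collected at both ages and stained and imaged alongside the experimental flies with identical settings. He should also map the axons separately with a membrane marker. He can then recount in single optical sections, keeping only puncta that follow those axons and clearly exceed the variation among age-matched controls at that location. Discarding the whole SEZ would be wrong, since ascending neurons can truly terminate there.

The artifact is known only from one laboratory's qualitative observation, so his controls may be blank, which would remove the concern. Until he knows, he should not label the counts as terminals.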